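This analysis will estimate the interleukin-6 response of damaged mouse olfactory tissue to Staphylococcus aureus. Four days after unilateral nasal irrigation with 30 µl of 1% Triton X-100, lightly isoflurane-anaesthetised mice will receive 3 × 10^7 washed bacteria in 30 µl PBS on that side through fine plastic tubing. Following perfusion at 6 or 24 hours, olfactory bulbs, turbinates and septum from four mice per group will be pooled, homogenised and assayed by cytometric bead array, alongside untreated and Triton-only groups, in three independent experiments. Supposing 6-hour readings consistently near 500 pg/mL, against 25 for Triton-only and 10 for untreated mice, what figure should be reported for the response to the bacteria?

Your bacterial group differs from the Triton-only group by the bacteria, but also by a second anaesthetic, tubing and PBS. These could irritate damaged mucosa. However, to explain even half the rise they would have to lift interleukin-6 about tenfold, which is unlikely for a brief saline instillation, while 3 × 10^7 staphylococci are a strong stimulus. Even a doubled baseline would reduce the difference only from 475 to 450 pg/mL, although it would halve the fold change. A Triton-plus-PBS group would measure that contribution.

Following the dose onward, some will be swallowed or inhaled and could induce interleukin-6 elsewhere, but perfusion removes most of the circulating cytokine. Locally made interleukin-6 is partly lost in mucus or discarded debris, and the remainder is diluted by buffer and less responsive tissue before reaching the beads. With matched tissue-to-buffer ratios, these effects should scale the groups similarly. They make the number specific to your pooled homogenate, but would not create a twentyfold gap.

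Report an increase of about 475 pg/mL over Triton-only controls at 6 hours (500 versus 25, or about twentyfold), described as the response to bacterial instillation in pooled bulb, turbinate and septum homogenate. Calculate its uncertainty from the three experiments. The fiftyfold comparison with untreated mice also includes the effect of the damage itself.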